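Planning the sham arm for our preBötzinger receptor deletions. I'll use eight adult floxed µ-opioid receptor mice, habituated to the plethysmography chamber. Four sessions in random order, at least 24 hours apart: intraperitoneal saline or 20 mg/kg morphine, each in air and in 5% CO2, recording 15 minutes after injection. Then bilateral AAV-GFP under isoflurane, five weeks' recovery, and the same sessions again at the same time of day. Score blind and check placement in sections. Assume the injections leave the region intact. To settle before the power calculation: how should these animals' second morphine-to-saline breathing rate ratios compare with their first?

Let's follow one mouse. It enters a familiar chamber, and fifteen minutes after morphine the drug is acting on its brainstem receptors and slowing its breathing. Over the next few hours it clears the drug. It gets morphine twice in the first round, once for each gas, and then has surgery and five drug-free weeks.

We should ask whether it comes back tolerant, because a weaker response would look like rescue. Its receptors do undergo some desensitisation, and if the two morphine sessions fall on consecutive days, the second might be slightly blunted. But random ordering spreads that across the gases, and it applies in both rounds. To shift our comparison, tolerance from just two doses would have to survive five weeks. Substantial tolerance usually takes repeated or continuous exposure, develops less readily for respiratory depression than for analgesia, and fades over days to a couple of weeks. We should expect very little to remain.

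Now we take the neuron's view. It receives a virus that makes GFP but no Cre, so its floxed receptor gene stays intact and working. The isoflurane is long gone, and we are assuming no damage. The mouse is a little older and may be calmer or more curious on returning to the chamber, which could move its saline breathing rate in air. That should be modest with habituation, and smaller still in 5% CO2, where chemical drive steadies breathing. At retest, then, the same dose meets essentially the same circuit at the same time after injection.

We should expect the second morphine-to-saline ratios to match the first, below 1 by about the same amount within each gas. For the power calculation, we can set the mean sham change to approximately zero, allow for ordinary session-to-session variation, and test the deletion group's change against it.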